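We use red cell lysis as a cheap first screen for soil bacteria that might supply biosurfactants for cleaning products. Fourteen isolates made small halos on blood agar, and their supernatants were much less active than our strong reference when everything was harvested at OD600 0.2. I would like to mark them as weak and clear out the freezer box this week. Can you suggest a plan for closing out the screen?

Retest all fourteen from denser cultures before discarding any. Equal optical density does not put every strain at the same point in developing its activity. Many biosurfactants accumulate late in growth, so an early harvest could miss a useful isolate, and a small halo does not exclude that. Only retesting will show whether any of yours are affected.

Run pilot growth curves and select one early and one substantially later density. At each, collect supernatants from independent cultures, including your strong reference and a known weak strain. Add them to washed sheep red cells, with sterile medium and detergent as the limits of the scale. Percentage lysis is 100 × (sample absorbance − medium absorbance)/(detergent absorbance − medium absorbance). Dilute when readings hit the ceiling.

Make separate comparisons with the reference for the two harvests, allowing for multiple testing and the scatter of your controls. Mark as weak only those clearly behind at both. Keep any that draw level, noting strong but density-dependent activity, and follow any still rising to a later harvest. Confirm surfactant activity separately, since lysis has other causes.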